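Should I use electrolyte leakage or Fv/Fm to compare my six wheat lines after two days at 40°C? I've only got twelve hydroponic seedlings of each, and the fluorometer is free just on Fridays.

I'd use Fv/Fm and time the treatment to end on a Friday. It is quick and non-destructive, so your few seedlings can also show you how well each line recovers.

- Split each line into six heated and six control plants, with all lines mixed across tubs. Start the heat on Wednesday, at the hour you plan to measure on Friday.
- Dark-adapt for 20 to 30 minutes, then measure the middle of the youngest fully expanded leaf, marked before heating. Keep the time out of the cabinet the same for every plant by staggering them, since recovery begins quickly.
- Expect controls to read about 0.80 to 0.83. Take two readings per plant at separate spots and average them, because the plant is your replicate.
- Return the plants to normal conditions and measure again the next Friday, then weigh the shoots and express each line relative to its own controls.

The main risk is that two days at 40°C barely lowers Fv/Fm in any line. If the heated plants all read above about 0.78, you won't get a convincing ranking from it, so rely on recovery growth or try 42°C next time. Keep the solution topped up and aerated, as warm water holds less oxygen and root stress can muddy the comparison.

Electrolyte leakage is better if you can't finish on a Friday or if membrane damage is your particular interest, but it is noisier and costs you a leaf. Rinse equal lengths of leaf, soak them in 10 mL of deionised water overnight and read the conductivity. Then autoclave or boil them, cool to the same temperature and read again, expressing the first reading as a percentage of the second. You can do this on the same plants straight after the fluorescence readings, provided you clip the controls too.

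With six plants per treatment, trust large differences and repeat the run before separating closely ranked lines.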